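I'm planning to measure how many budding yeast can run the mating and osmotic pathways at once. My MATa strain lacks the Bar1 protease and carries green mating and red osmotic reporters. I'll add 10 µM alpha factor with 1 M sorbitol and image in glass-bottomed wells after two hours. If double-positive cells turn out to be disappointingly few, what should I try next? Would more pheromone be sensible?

Most people would suspect pheromone breakdown, but your strain lacks the protease chiefly responsible.

I would look at the idea of pushing harder on cells already under two heavy loads. Once a stimulus starts injuring its targets, increasing it can shrink the response further. Muscle researchers meet this with barium chloride, which activates stem cells by injuring the tissue but also kills them. A larger injection yields fewer cells and slower division.

Your yeast could similarly be dead when you score them as unresponsive. They would lack green and might show false red, so you would underestimate dual activation.

Change the osmolyte first. Two hours with 10 µM alpha factor kills roughly a third of cells in 1 M sorbitol, but about 6% in 0.75 M KCl. The reason is unknown, and your strain may differ. Set up untreated, pheromone-only, KCl-only and combined cultures, and count several hundred cells from each in 0.01% methylene blue. If combined mortality far exceeds 6%, let the controls tell you which dose to lower. Then count double positives among living cells.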